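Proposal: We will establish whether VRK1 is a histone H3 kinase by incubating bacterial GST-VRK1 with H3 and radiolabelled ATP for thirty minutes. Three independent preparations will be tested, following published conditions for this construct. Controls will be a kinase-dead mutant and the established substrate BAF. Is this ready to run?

Review: The enzyme appears in only one modified form. A modification can shift a molecule's interactions, and will do so in every replicate. Chemists see this when two dye-labelled peptides appear to mix differently once their dyes are switched, probably because the dyes affect assembly. Your unvaried label is GST, and three agreeing preparations could all overstate what VRK1 does.

This fusion can radiolabel H3 where the untagged kinase gives nothing detectable, for reasons not yet known. Both controls would still pass, and the published work may share the artefact. Please cleave half of each preparation, remove tag and protease, and compare it with the mock-treated half on H3 and BAF, using equal molarity and linear conditions. If only H3 labelling is lost, report that it depends on the tagged preparation.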